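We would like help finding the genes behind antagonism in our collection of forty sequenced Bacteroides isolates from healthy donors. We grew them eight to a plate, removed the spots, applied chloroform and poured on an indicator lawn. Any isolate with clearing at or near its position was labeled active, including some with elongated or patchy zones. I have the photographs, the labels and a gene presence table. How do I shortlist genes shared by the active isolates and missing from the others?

Secure the labels before comparing genomes. Some Bacteroides peptides move poorly through agar but apparently get pushed across its surface by the overlay. One producer can then clear patches over several neighbors. A single neighbor wrongly labeled active would make your filter discard the right gene, as would a carrier wrongly labeled inactive.

First, reopen the full photographs. Note clearing on each original spot, streaks attached to it, and freestanding patches as separate observations. Keep odd shapes and narrow zones, since they may be real activity.

Second, trace the streaks toward plausible origins. Change the label to unresolved wherever a streak or patch runs onto another isolate's position. Leave freestanding patches unassigned, however close a spot is.

Third, and most important, assay each candidate alone on a plate, with producer-free plates in parallel. Retest all eight from any plate with ambiguous clearing, including those now labeled inactive. Mark footprints before taking off the cells, pour uniformly with minimal swirling, and record the entry point and direction. Call an isolate active when inhibition recurs, even if the pattern differs. Inhibition of its own lawn does not disqualify it.

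Fourth, switch the pouring direction between replicates. The transport explanation has thin support, and nobody has established how far material travels. Streaks that track your pour support it, while similar gaps without a producer suggest defective overlays.

Fifth, run the gene comparison on confirmed yes or no labels, omitting unresolved isolates. Rank genes by the fraction of active isolates carrying them minus the fraction of inactive isolates carrying them. Do not weight by zone area, which can exaggerate potency, or restrict the search to peptide genes because of zone shape. If you need potency later, use a broth titration or drops of about 5 µl of serially diluted peptide on a hardened overlay. Include a solvent control, because mild acid alone can inhibit.

Finally, where feasible, check that deleting your leading gene reduces inhibition and that complementation brings it back. Put the parent, mutant and complemented strain on separate plates, or material from the parent could make the mutant appear active.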